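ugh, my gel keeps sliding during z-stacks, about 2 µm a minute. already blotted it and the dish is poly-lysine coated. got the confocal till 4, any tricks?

Pin it down mechanically, since that's quickest. Trim the gel to about a centimeter, wick away the water around its edges, and lay a coverslip on top with a small weight, such as a washer or a slice anchor. Use just enough to hold it without squashing it. If you have a fresh coated dish, move to that first, because poly-lysine grips poorly once a gel has slid across it. Blot the underside, set it down once with the sample facing the glass, and give it five minutes.

If it still moves, run a ring of 2% low-melt agarose in water around the edge, warm rather than hot, and let it set for five to ten minutes. Two-part dental silicone also works. Keep either from getting underneath, where it would eat up your working distance.

It could also be shrinking as it dries, especially after blotting. Take a two-minute time lapse at opposite edges. If both move the same way, it's sliding, and if they move toward each other, it's drying. For drying, put the lid on with a wet tissue inside, clear of the gel, or add a few drops of water on top once it's secured. Avoid PBS, which will shrink it. If a mark on the glass moves too, reseat the dish, check the stage insert and make sure the objective isn't pushing on the bottom.

If you're running short of time, outrun it. Crop tightly, use bidirectional or resonant scanning, drop the averaging, and acquire all channels at each plane before stepping in z. A 15-second stack only drifts about 0.5 µm, which you can usually align afterward with StackReg in Fiji, set to translation. Alignment can falsely straighten tilted structures, so keep those stacks out of fine measurements.

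Store any spare gel in water in the dark, and you can reshoot on freshly coated glass in the next few days.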